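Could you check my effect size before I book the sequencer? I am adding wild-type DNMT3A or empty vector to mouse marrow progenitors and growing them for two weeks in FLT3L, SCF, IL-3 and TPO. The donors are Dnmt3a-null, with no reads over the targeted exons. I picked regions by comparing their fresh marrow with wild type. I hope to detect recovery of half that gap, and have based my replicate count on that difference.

Your effect size is reasonable. Empty-vector cultures creep upward and eat into the available gap when the cells still make functional DNMT3A, as R878H heterozygotes and Dnmt3b knockouts do. Your donors make none, and the absent exon reads support complete deletion, so their controls should finish near the fresh mutant value. Keep half the fresh gap as your target difference, with no inflation of the replicate count. Harvest both arms together, score your chosen regions, and compare DNMT3A with empty vector as planned. You can book the run.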